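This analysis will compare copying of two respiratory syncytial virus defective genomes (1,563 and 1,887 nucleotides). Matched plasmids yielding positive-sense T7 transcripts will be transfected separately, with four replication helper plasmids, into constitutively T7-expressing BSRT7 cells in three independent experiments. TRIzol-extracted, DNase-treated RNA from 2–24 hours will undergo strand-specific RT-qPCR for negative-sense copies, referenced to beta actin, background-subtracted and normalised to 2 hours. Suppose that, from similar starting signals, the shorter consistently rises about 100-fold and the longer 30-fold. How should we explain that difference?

If this comparison misled me, where would the error hide? I'd first suspect strand specificity, because T7 supplies abundant positive-sense RNA, and a little false priming could pass for negative-sense copies despite DNase and steady actin. But matched constructs should leak similarly. To create this gap, leakage would have to dominate after background subtraction and consistently differ threefold, which seems unlikely with a strand-specific assay. A time course lacking the viral polymerase would measure it.

I'd next question the two-hour denominator, when the helper proteins have barely accumulated and signals are low. That could make the absolute fold changes uncertain. However, the starting signals are similar and the difference repeats, so the gap lies in the later measurements.

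Is the length difference then big enough? The longer genome is only about 21% longer, but copies become templates, so a modest advantage compounds. A 100-fold rise is about 6.6 doublings, and a 30-fold rise about 4.9. If doubling time scaled with length, I'd roughly predict 45-fold for the longer genome, reasonably near the observation for such a crude model. Sequence effects on encapsidation or stability could contribute too, and two constructs cannot separate those from length.

I'd explain the result as more efficient replication of the shorter defective genome, most plausibly a modest length advantage compounded over successive rounds into about threefold greater accumulation. It does not require each round to be three times faster.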